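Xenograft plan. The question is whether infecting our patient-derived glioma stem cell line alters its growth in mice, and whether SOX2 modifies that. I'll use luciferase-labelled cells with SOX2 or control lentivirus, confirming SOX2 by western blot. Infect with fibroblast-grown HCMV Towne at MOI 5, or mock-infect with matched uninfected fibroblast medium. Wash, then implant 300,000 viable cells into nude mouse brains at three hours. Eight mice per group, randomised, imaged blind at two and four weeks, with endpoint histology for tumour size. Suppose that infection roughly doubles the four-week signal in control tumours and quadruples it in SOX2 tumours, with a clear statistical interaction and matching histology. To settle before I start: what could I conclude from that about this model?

I could conclude that infecting this line with Towne before implantation increases tumour growth in nude mice, and that SOX2 overexpression strengthens the effect, from roughly twofold to fourfold at four weeks.

Each infected group is compared with its own mock group, so any effect of SOX2 alone on growth is already accounted for. The interaction, tested on log-transformed signal, directly addresses whether the fold increase differs. The control lentivirus covers transduction, while matched medium and washing make carryover from the fibroblast culture an unlikely explanation. Equal viable cell numbers, randomisation and blind imaging make the groups comparable.

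The point most worth weighing is whether light output really tracks tumour size. HCMV immediate-early proteins can activate reporter promoters, so infection might increase luciferase per cell without adding any cells. For that to explain the result, brighter tumours would have to be no larger on sectioning. Histology measures size independently of the reporter and shows the same pattern, so the difference reflects real tumour burden.

The two-week images will help show when the groups diverge, although the design does not separate better early engraftment from faster later expansion. The claim applies to this line and viral strain in mice lacking mature T cells. Within that model, the result would answer both questions: infection promotes tumour growth, and raising SOX2 amplifies it. I can go ahead with the four groups as planned.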